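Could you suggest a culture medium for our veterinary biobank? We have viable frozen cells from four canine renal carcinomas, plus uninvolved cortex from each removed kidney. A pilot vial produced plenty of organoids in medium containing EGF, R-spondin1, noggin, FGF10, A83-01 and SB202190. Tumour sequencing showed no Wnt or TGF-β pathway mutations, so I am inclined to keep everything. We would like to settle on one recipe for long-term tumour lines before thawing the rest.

Thaw the cortex too, because your plentiful organoids could be largely normal kidney. Adult human renal carcinomas also rarely mutate those pathways, yet they generally grow without R-spondin1 or A83-01, both of which help normal epithelium. They usually do need EGF. Keeping EGF and dropping the other two is therefore your leading candidate, but I would not assume it transfers to dogs.

Make your full medium and six variants, each missing one supplement. Seed equal cell numbers from every tumour and every cortex sample into all seven. On day 14, divide each organoid count by the same sample's count in full medium.

Drop supplements whose removal leaves tumours near one, giving priority to those whose removal lowers the cortex ratio. That comparison matters most, since tumour wells alone cannot show which change disadvantages normal cells. Inspect shape as well, because organoids can turn cystic without becoming fewer.

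Finally, carry the combined omissions through several passages to expose redundancy. Bank lines once their histology, mutations and copy number match the original cancers.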